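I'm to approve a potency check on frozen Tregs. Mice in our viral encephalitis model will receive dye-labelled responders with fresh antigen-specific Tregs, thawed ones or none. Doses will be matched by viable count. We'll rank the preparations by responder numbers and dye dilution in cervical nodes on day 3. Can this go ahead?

Death on thawing is the obvious worry, but dosing by live cells covers that. What bothers me is judging production from a single look at a pool with an outlet, where anything that prolongs residence inflates the reading. The histone H3.3 normally signals fast exchange on DNA, yet piles up at some slowly exchanging sites in fly cells, possibly because it stays longer.

Here the outlet is emigration from the node, so our best preparation could rank worst. Specific Tregs appear to delay the exit of divided responders while also limiting division, and day 3 can show more cells with less dye despite real suppression.

I'll ask for harvests on days 3, 4 and 5, with four mice per arm each day. We'll take absolute counts and dye profiles from node, spleen and brain, and rank potency only after comparing all three sites over time.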